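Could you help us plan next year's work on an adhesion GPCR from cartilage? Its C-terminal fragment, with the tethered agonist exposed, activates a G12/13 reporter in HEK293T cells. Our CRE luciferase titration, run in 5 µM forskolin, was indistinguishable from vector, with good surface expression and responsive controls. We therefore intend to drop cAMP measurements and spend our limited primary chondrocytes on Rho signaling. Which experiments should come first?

Retest the fragment without forskolin and at high forskolin before you drop cAMP. Simultaneous Gs and Gi activity can cancel at an intermediate concentration across an entire titration. Good expression, responsive controls and room for the signal to move do not rule this out.

1. Measure a forskolin dose-response in every line you will use, since backgrounds can differ severalfold. Choose zero, submaximal and high conditions, starting from 0, 5 and 50 µM.

2. Titrate the fragment under all three. Calculate fold response as fragment luminescence divided by vector luminescence for the same line, total DNA and treatment. Stimulation at zero with suppression at high forskolin suggests dual coupling.

3. Add pertussis toxin at the submaximal level. An upward shift implicates Gi/o, and a dose-dependent rise beyond treated vector implicates Gs. Gz will remain active.

4. Run Gαs/olf knockout cells beside their parental line. Disappearing stimulation supports Gs, while emerging inhibition supports Gi. You may lose most of the forskolin response. If so, restore it with C-terminally truncated Gαs, which supports cyclase without coupling to receptors.

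5. Validate both manipulations with established constitutive Gs and Gi receptors. Then confirm coupling upstream of transcription using G-protein dissociation BRET, where activation decreases the acceptor/donor ratio.

6. Delete the first three tethered-agonist residues and ask whether activity disappears at comparable surface expression. Include Gi blockade, since the intact and shortened fragments could otherwise both look silent.

If either pathway appears, reserve chondrocytes for cAMP measurements, because overexpression cannot establish native coupling. If all conditions remain flat and the controls behave, record no detectable constitutive Gs or Gi activity and prioritize Rho. Gq and ligand-evoked responses would remain open.

The forskolin reversal rests on thin evidence, and nobody can give you reliable odds of cancellation. Steps 3 to 5 check it directly for your fragment.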